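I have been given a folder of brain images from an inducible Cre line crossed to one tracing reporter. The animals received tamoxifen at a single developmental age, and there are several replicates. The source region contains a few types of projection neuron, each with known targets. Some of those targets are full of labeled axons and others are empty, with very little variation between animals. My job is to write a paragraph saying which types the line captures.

I could match the filled targets to their source neurons and call the remaining types untagged. But that assumes this reporter would have shown each type had it recombined, and nothing in the folder establishes that. A reporter that is weak in one cell type can erase a whole pathway. The consistency is no comfort, since every animal would have the same gap.

I need a census of recombination first. I will ask for the driver to be crossed to a widely expressed nuclear reporter that depends directly on Cre, with inductions across a range of ages.

Next come the two experiments that decide the matter. From the census I will pick the age at which each apparently missing type is most heavily tagged, and test our tracing reporter there. If the axons remain invisible when those neurons should be plentiful, I must disregard their absence in my images. Then I will rerun the original induction with a tracing reporter inserted elsewhere in the genome, changing nothing about the driver, dose or timing.

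With each reporter I will also count subtypes. Dividing labeled cells by layer length gives density, and dividing a subtype's count by all labeled cells gives composition. I want both, because a tiny, crowded structure may account for few of the tagged neurons.

Patterns shared by the reporters can go into the paragraph, including a restricted pattern, which may well be real. If only one reporter shows a projection, I will accept it provided I can trace it to labeled source cells and rule out processes from neurons within the target. The other reporter has then probably missed it. Either could have biases, so I will not use one to rescale the other.

Today I can only name the targets where this reporter revealed axons and add that further populations may have been tagged.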